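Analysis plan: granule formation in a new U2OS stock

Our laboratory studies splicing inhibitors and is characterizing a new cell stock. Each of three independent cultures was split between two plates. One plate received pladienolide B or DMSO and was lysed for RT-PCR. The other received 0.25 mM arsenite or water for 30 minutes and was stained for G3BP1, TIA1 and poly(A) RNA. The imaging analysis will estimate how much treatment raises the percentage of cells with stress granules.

A direct comparison with vehicle can mislead when the imaged cells have had transcription, splicing or mRNA export perturbed. Puncta with these three markers may then be other assemblies, and a loss of granule-forming capacity stays hidden unless a stressor is added. Here, pladienolide B went only to the plate that was lysed. The imaged cells received arsenite alone, a standard inducer of canonical granules, so the direct comparison answers the question.

We will segment cells and granules with the same settings in both conditions, with file names masked. A cell will count as positive if it has at least three cytoplasmic G3BP1 foci that also contain TIA1 and poly(A) RNA. We will calculate the percentage of positive cells for each condition in each culture, then report the mean paired difference and its 95% confidence interval, taking the culture as the unit of replication. Granule areas will be nested within cultures.

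The foci will be reported as arsenite-induced stress granules. No additional markers or treatment arms are needed.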